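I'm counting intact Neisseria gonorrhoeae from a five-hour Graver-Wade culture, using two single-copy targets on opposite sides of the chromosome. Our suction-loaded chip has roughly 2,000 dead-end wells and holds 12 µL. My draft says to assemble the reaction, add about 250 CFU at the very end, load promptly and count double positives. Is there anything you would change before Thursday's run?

Yes, keep the gonococci out of that reaction tube. Master mix can lyse them, turning countable cells into dispersed single-positive fragments. Even a last-second addition exposes them before they are separated.

Pull your 250 CFU into the chip in 2.5 µL of fresh Graver-Wade. Only afterwards load 8 µL of PCR mix, including 5 µL of 2x stock, with oil straight behind it. Each cell is then already trapped when the reagents reach it. How much this beats very quick premixing remains unsettled, so try your draft on a second chip.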